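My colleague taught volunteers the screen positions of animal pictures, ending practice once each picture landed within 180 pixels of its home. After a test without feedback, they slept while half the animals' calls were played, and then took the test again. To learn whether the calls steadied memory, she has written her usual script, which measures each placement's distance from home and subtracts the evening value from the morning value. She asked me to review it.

The script needs a second reference point: each volunteer's own evening placement. Such generous practice lets people learn a slightly misplaced home, and a call that carries no position presumably reactivates that version.

Subtraction cannot recover this, because direction is already lost. Imagine an owl placed 120 pixels right of home that moves 50 pixels upward overnight. It ends 130 pixels away, so the script records only 10 pixels of change.

I recommend making drift, sqrt((x2 − x1)² + (y2 − y1)²) between evening and morning placements, the primary score. First remove likely guesses, meaning evening errors over two standard deviations above the person's mean, and match cued and uncued animals on evening error. With conditions pooled, confirm that most people's mean drift is below their mean morning error. If it is not, stay with error.

Then test the per-person differences, uncued minus cued drift, against zero. Positive values indicate stabilization. Report distance from home too, since a steady memory can be wrong and the evidence that drift detects cueing better is still thin.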